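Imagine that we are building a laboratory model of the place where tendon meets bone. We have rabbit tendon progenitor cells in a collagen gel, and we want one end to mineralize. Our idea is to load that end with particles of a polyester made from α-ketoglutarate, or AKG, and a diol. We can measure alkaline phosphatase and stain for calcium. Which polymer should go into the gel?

Many of you will choose a greasy diol, such as 1,10-decanediol, to make it last. But follow the particle into a cell. As it hydrolyzes, out comes one diol for each AKG. With decanediol, bone precursors can end up differentiating less than if you had added nothing, and stimulated macrophages become more inflammatory. Shorten the diol by two carbons, to 1,8-octanediol, and the particles promote differentiation while hardly disturbing macrophages. Diol toxicity is probably part of that reversal.

So ask first what your cells tolerate. Begin by melting equal masses of AKG and octanediol, and stir at 120 °C under vacuum for 36 hours. For more activity, include 6 kDa polyethylene glycol in the melt, matching the mass of AKG, and sonicate your emulsion to shrink the particles. Both changes probably speed release, though you should measure that.

Will tendon cells in collagen agree? The evidence is too thin to promise it. Test the finished particles, and accept them only when both readouts beat no treatment, diol alone and similarly sized PLGA.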